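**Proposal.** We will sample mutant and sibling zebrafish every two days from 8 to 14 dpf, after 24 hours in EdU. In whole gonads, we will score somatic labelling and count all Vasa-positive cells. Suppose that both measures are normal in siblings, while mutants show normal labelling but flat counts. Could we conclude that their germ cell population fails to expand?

**Review.** This resembles a risky design, in which cells must incorporate a tracer to register as active, and those that don't are wrongly called dormant. Larval germ cells can multiply without EdU labelling, perhaps from poor incorporation. Findings vary among labs, so a claim based on unlabelled germ cells would need checking with phospho-histone H3.

However, that trap requires an incorporation step between the germ cells and their measurement, and there is none here. Vasa staining counts them whether or not they contain EdU. Flat counts beside rising sibling counts would support the conclusion as worded. Proceed, and compare germ cells per gonad at each age.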